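# After intracerebroventricular injection, β-galactosidase staining can reach hippocampal neurons late

When checking enzyme delivery after an intracerebroventricular injection, it is natural to collect brains within 24 hours, because cerebrospinal fluid turns over quickly and cultured cells take up enzyme within hours. With recombinant human β-galactosidase, that schedule can make successful delivery look like failure. At 3 and 24 hours, X-gal staining shows activity around vessel-like structures but not in hippocampal neurons. At 48 hours, the neurons stain. This timing rests on unquantified images, with neurons identified by appearance and location.

This holds for the hippocampus on the injected side of GLB1 knockout mice after a single 100 μg dose, with frozen sections stained at pH 4.5. The timing isn't established for other neurons, doses, enzymes, routes or species.

Early collection still suits other questions. Cultured patient fibroblasts stain after 3 hours with 100 nM enzyme. In wild-type mice, enzyme spreads through both hemispheres within a day and is detectable by mass spectrometry. Neither readout tells you when neurons will stain.

One guess is that the enzyme travels slowly to neurons, perhaps along axons. It could instead enter them earlier and take time to reach a level that X-gal detects. Either way, collect at 48 hours rather than 3 or 24 to see neuronal staining, and do not read unstained neurons at earlier times as failed delivery.

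To confirm delivery to lysosomes, start with a Western blot of knockout brain, running purified enzyme alongside as a precursor standard. Success shows as a mature band about 20 kDa smaller than the precursor. After four 100 μg doses over two weeks, mature enzyme is present in brain 24 hours after the last dose. Its detection after a single dose isn't established, and a homogenate cannot tell you which cells contain it.

Infusions can vary between mice, and how consistently the 48-hour timing holds isn't established, so check it before committing a cohort. Collect two or three dosed knockouts each at 24 and 48 hours. Stain them in one batch with a neuronal marker, including wild-type and untreated knockout sections as controls.

If the wild-type sections stain but dosed brains are blank, check the cannula and the enzyme. If only vessels stain at both times, try 72 to 96 hours first, although the benefit of waiting that long isn't established. If neurons already stain at 24 hours, keep that schedule. If they stain only at 48 hours, collect your cohort at 48 hours.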